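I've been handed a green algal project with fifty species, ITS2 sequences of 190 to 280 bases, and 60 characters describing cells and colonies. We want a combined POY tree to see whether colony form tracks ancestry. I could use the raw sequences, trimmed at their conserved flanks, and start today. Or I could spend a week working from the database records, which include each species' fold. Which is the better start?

With raw sequences, the traits under test would help decide how the other evidence is read. That invites circularity, because flexible data get fitted to a pattern and then appear to support it.

Here colony characters would contribute to the score that selects the ITS2 alignment. Bases could line up to favor similar colonies, and I'd underestimate convergence. Equal costs wouldn't protect me. I know of this in arthropod rRNA, so for an algal spacer I can only suspect it, but the same freedom is there.

I'll take the week. Provided the folds are reliable, I'll fix positions whose structural homology is clear, checking for compensatory changes, and load them as prealigned with gaps as a fifth state. Only uncertain stretches will be optimized, each separately, with variable helix tips joined to their loops. Insertions in different helices must never share a fragment.

To test my suspicion, I'll compare constrained and unconstrained combined runs with ITS2 alone. If strong sequence clades give way to colony types only without constraints, and the implied alignment shifts too, I'll distrust those groupings.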